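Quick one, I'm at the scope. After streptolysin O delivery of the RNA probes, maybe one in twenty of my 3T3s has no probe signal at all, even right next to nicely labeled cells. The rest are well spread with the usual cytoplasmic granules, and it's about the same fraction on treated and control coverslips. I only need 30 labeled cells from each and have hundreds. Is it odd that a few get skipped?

No, that's normal, so carry on imaging. Streptolysin O never permeabilizes every cell equally, and labeling about 95% is very good delivery. Cells differ in membrane cholesterol and in how quickly they repair pores, so a blank one can sit right beside a bright one. With healthy spreading, the usual granules and the same fraction missed in both groups, there's no sign of a problem or a treatment bias.

Skip the blank cells rather than scoring them as zeros, since they never received probe. Choose fields in DAPI or transmitted light and take every intact, labeled cell until you reach 30, using the same cutoff and exposure for both groups so that you don't favor the brightest. Jot down the rough unlabeled fraction for your methods, and leave the toxin dose alone, because raising it would mostly cost you healthy cells.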